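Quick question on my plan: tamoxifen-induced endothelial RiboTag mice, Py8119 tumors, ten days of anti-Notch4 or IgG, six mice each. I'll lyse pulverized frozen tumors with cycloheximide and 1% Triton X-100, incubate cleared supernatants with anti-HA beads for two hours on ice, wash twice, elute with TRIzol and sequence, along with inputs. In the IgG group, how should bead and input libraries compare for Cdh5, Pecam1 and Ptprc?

I start from where the tag is: induced endothelial cells make HA-tagged ribosomes, cycloheximide holds them on their messages, and Triton releases ER-bound polysomes, including those translating Cdh5 and Pecam1. With the usual magnesium and RNase inhibitors, both should be captured well.

My main concern is carryover, since endothelium is a small minority and there are only two washes. As a rough illustration, if it supplies 2% of the RNA and the beads recover a quarter, that is 0.5% of the total. Nonspecific retention of 0.1–0.5% of the remainder would still leave the eluate about 50–85% endothelial. To erase enrichment, untagged RNA would have to be recovered nearly as efficiently as tagged RNA, which I find implausible with washed beads. Background could affect abundant tumor transcripts, but shouldn't overturn these markers.

I also wonder about tagged leukocytes, but adult induction of an endothelial CreER generally labels few, far too few to enrich Ptprc.

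So in the IgG group I expect Cdh5 and Pecam1 to be clearly enriched in bead libraries over their matched inputs, roughly several-fold to a few tens-fold, and Ptprc to be depleted, though still detectable. That pattern would confirm successful endothelial enrichment.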